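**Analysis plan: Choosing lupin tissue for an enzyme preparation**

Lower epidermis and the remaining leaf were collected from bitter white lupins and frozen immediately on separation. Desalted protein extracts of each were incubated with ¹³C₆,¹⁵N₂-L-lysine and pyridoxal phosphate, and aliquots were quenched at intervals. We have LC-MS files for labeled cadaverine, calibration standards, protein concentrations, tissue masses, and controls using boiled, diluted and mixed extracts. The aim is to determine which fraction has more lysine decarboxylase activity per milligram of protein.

Separating leaf layers before adding label causes trouble when living peels must function for hours in medium. They can lose their alkaloids and appear unproductive, which is why tracing synthesis in living leaves calls for petiole feeding before dissection. These tissues were frozen on separation, and the reaction took place in extracts with substrate and cofactor supplied. Nothing depended on a peel surviving or retaining its product, so a standard comparison of initial rates is appropriate.

1. Identify cadaverine by its retention time and fragmentation. Integrate the form seven nominal mass units above the unlabeled compound, since decarboxylation removes one of lysine's six labeled carbons and leaves both nitrogens.
2. Normalize to the internal standard and use the calibration curve to calculate nanomoles per reaction, allowing for aliquot size and dilution.
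3. Subtract the corresponding boiled control to remove background.
4. Plot product against time and fit the initial linear portion. Leave out later points where the curve flattens.
5. Confirm that the rate falls in proportion to dilution. Check also that mixed extracts give the sum of their components' rates, since a shortfall would suggest inhibition or consumption of the product.
6. Calculate specific activity as nanomoles of cadaverine formed per minute divided by milligrams of protein in the reaction.
7. Calculate activity per gram of tissue as well. Mesophyll is rich in photosynthetic protein, so the two measures may rank the fractions differently.
8. Pair the fractions by plant, analyze the log ratios of their specific activities, and report the geometric mean ratio with a confidence interval. Average repeat injections before this step.

The fraction with the higher specific activity will be the preferred starting material, provided enough can be collected. The report will describe extractable activity under the assay conditions and note that the remaining leaf includes veins and upper epidermis.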